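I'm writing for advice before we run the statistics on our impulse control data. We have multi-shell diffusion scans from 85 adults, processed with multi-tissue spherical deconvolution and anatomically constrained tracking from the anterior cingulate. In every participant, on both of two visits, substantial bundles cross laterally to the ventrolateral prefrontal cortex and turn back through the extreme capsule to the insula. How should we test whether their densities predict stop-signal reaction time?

You can use the tractograms you already have. These connections often go missing when anterior–posterior fibers overwhelm the orientation distributions in deep frontal white matter. That is when it becomes worthwhile to rescale each direction by its variability between people. You recover both routes in everyone, twice, along the expected course, so there is no such dropout to repair.

Begin by fixing your insular and ventrolateral prefrontal masks before looking at behavior. Extract probabilistic connection densities for each hemisphere, applying one normalization throughout.

Use the repeat visit to calculate an intraclass correlation for each density, since a pathway can be consistently present while its measured size is noisy. If agreement is acceptable and you expect no change between visits, average the two values.

Then regress stop-signal reaction time on each density, adjusting for age, head motion and intracranial volume. Inspect the residuals and correct for the four combinations of target and hemisphere. Report effect sizes with confidence intervals, along with your tracking settings and a figure showing typical trajectories.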